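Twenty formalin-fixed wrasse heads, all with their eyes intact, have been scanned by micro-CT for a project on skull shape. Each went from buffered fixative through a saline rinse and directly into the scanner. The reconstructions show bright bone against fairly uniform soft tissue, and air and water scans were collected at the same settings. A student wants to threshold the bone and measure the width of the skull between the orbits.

Whether thresholding is sound follows from how the image forms. Reconstruction treats −ln(I/I₀), where I/I₀ is the transmitted fraction, as a sum of attenuations along each ray. That approximation falters when a very dense object filters out the beam's softer photons. Lenses become such objects after soaking in iodine, which is why they are removed before a head is stained for brain imaging.

These heads met only fixative and saline. Their lenses carry no iodine, so that source of dark bands is absent, and dissecting the eyes would gain nothing. Mineralised bone already attenuates far more than its surroundings, so an ordinary threshold separates it.

Proceed with the existing scans. Convert grey values with HU = 1000 × (g − g_water)/(g_water − g_air), which sets water to zero and air to −1000. Place the threshold midway between the soft-tissue and bone levels, and confirm on slices that thin bones are retained. Then measure the narrowest distance across the skull roof between the orbits, using the same landmarks throughout.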